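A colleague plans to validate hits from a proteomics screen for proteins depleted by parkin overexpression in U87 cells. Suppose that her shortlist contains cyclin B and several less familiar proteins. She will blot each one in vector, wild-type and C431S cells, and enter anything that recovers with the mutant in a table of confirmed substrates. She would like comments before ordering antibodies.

This rule could admit transcriptional targets to the substrate table. For cyclin B in these cells, C431S prevents the protein decrease but also weakens parkin's repression of the mRNA. Whether the other hits behave that way is unknown, so she should order primers too and measure every transcript in all three lines.

The mutant remains suitable wherever wild type leaves mRNA alone or both constructs reduce it equally. For hits that the mutant represses less, she should make a stable lentiviral line expressing otherwise normal parkin with an N-terminal nuclear export signal, and verify its redistribution by microscopy and fractionation. The fusion accumulates to much lower levels, so a fair comparison requires wild type reduced to match.

Hits whose mRNA and protein fall with matched wild type but not with the fusion should go to promoter occupancy assays and reporters lacking the binding site. Hits that the fusion lowers only as protein, as expected for cyclin B, should go to ubiquitination and half-life assays to earn their place in the table.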